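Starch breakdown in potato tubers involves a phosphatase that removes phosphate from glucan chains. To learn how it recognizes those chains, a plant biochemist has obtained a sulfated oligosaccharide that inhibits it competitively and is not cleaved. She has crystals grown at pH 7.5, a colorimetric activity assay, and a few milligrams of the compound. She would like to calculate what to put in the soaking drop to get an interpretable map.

A map averages over many unit cells, so ligand density reflects the fraction of sites filled. Mass action gives that fraction as [L]/([L] + Ki) for ligand concentration [L], although competing ions and packing may lower it.

Now suppose binding requires a protonated carboxylate beside a sulfate, which stays ionized. Above that carboxylate's pKa, each additional pH unit raises Ki roughly tenfold. A phosphate could carry the proton itself, so substrate may bind where the mimic fails. This mechanism is only plausible, and the evidence is narrow, but a hundredfold loss over 2.5 units is possible. Simply adding compound to the growth drop can therefore leave the site empty.

Since solubility caps [L], she must minimize Ki. She should measure Km and IC50 from pH 7.5 to well beyond the activity optimum, holding substrate concentration [S] fixed for the inhibition curves, and calculate Ki = IC50/(1 + [S]/Km). The drop should contain precipitant, nearly saturating compound and strong buffer, around 0.5 M, at the tolerated pH with the lowest Ki. Her cryoprotectant must preserve that pH, buffer and ligand concentration.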